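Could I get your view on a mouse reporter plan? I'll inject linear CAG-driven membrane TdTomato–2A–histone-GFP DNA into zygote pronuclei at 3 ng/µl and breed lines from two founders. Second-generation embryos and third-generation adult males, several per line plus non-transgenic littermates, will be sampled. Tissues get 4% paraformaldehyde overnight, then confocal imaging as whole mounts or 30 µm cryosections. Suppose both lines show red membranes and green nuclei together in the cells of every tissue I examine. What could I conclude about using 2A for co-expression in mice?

The first thing I notice is that pronuclear injection usually gives a tandem array at a random site, and such arrays can become methylated and fade over generations. Would that matter for your second- and third-generation animals? Silencing would shut down the single transcript encoding both proteins, so you'd get dim or patchy tissues with red and green lost together. It couldn't produce cells with both colours. And you're supposing both are present in every tissue examined, after germline transmission, in two independent lines, so any silencing hasn't been enough to affect your answer.

Then I think about where the colours are. If the 2A had failed to separate the products, you'd have one fusion protein with competing targeting signals, and red and green would sit in the same place. Red membranes with green nuclei mean that the two are being made as separate, fluorescent, correctly targeted proteins, although imaging could miss a small unseparated fraction. The non-transgenic littermates take care of autofluorescence after fixation, and two founders make an integration-site quirk unlikely.

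So I'd conclude that this 2A gives reliable co-expression of two proteins from one transcript in mice, across the embryonic and adult tissues you sampled, and that expression is heritable through at least the third generation. Getting breeding lines and adults that express it so widely also indicates that the construct is compatible with development and fertility.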